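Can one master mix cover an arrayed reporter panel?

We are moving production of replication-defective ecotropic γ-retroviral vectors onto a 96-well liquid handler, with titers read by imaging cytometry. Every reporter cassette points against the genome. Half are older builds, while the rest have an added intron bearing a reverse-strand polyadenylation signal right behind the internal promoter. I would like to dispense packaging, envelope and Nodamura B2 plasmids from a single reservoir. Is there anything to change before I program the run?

Use two reservoirs. Give the older builds B2, and give the intron builds an equal mass of empty plasmid instead.

In the older builds, reporter RNA anneals to genomic RNA, and B2 softens the resulting loss of titer. The newer ones terminate reporter RNA before a long duplex can form. There, B2 loses its benefit and can cost you particles, possibly by hindering packaging. A shared mix could therefore handicap your better constructs, whatever the plate format.

The penalty has little data behind it, so include at least three matched preparations of an intron build with and without B2. Image target wells that are under 20% positive, and calculate titer as fraction positive × cells plated ÷ supernatant volume in mL. Don't let the software reject dark producer wells, because the intron builds should barely express until they reach target cells.

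For any that remain weak without B2, inspect the backbone for splice sites on either side of the packaging signal, as these could divert splicing.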